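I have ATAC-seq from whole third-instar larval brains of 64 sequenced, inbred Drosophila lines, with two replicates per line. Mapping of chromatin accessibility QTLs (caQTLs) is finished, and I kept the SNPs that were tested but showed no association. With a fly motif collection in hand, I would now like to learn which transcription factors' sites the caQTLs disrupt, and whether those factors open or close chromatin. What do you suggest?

A larval brain contains neuroblasts, maturing neurons and glia, each with its own regulators. One test over all peaks would favor ubiquitous factors and could bury a glial factor under irrelevant variants.

Take any good single-cell ATAC dataset from third-instar brains and derive region sets by topic modeling. Remove batch topics, verify where each set is open, and give shared regions their own sets. **Within each set, compare its caQTLs only with its own non-associated SNPs**, so that ordinary motif content is represented on both sides.

Define delta as the motif score of the more accessible allele minus that of the less accessible one. Count absolute deltas above about 2 as disruptions, varying this cutoff to suit your scoring. Apply Fisher's exact test and adjust across all motif and set pairs. Summing delta over a set's caQTLs gives the direction: positive suggests opening, and negative suggests closing.

How much this adds has not been widely tested, so run a covariate-matched pooled test alongside it and compare. Confirm candidates with binding or perturbation data.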